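Can a number change when the thing it describes hasn't? Consider, as you start your project, how people gauge a DNA replication origin by measuring new strands at one nearby site. A deletion can pull that site closer to the signal's peak, making the origin look stronger simply because a different spot is being read.

Or consider plankton surveys from merchant ships. The waters sampled can show no warming over decades while their region warms, possibly because routes drift toward colder places. In both, moving the window can masquerade as news about the whole view.

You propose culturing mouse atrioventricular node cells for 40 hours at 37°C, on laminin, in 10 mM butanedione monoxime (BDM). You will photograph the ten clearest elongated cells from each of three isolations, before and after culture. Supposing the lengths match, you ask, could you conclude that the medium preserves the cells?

Your window can move too, because appearance decides what enters it. Your photographs are the ships' routes and the dish is the ocean. As cells deteriorate, your camera goes to those that haven't. Matching lengths would show only that ten good cells remained, and you might endorse a failing medium.

Next door, in the mouse sinoatrial node, cells in BDM can shorten and round up as unsupplemented cells do, leaving a few handsome exceptions. With 20 µM (S)-nitro-blebbistatin, length and spindle fraction both hold. With about 6.5 µM blebbistatin, length holds but some spindles are lost. Nobody knows why, and laboratories disagree, so please test this in your cells. Divide each isolation among all three supplements and none, image random wide fields at 0 and 40 hours, and bring me lengths, cell counts and the elongated share of all cells.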